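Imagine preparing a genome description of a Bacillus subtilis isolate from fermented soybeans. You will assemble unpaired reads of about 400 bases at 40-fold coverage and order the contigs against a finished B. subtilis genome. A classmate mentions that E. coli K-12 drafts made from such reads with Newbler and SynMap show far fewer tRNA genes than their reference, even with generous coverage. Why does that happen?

Question 1. What explains the E. coli shortfall?

About half the genes go missing, nearly all from tandem tRNA clusters and rRNA operons where contigs end. The odds are that the reads are not long enough to carry an assembly through these repeats. The genes could be left out of the contigs altogether, or be collapsed onto short ones that ordering rejects.

Question 2. Can you simply double your Bacillus count?

No. Anticipate a deficit, but measure it for this species and pipeline. Use one predictor, with unchanged settings, on the finished genome, the entire contig set and the ordered sequence. Align them and score each locus to distinguish prediction, assembly and ordering losses. Take your target from trusted assemblies handled the same way.

Question 3. What should you do if the count is low?

Extra depth up to about 50-fold does not restore the E. coli count, so do not make resequencing your first response. Retain all contigs, report losses at breaks as unresolved, and search the raw reads before describing any gene as deleted.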